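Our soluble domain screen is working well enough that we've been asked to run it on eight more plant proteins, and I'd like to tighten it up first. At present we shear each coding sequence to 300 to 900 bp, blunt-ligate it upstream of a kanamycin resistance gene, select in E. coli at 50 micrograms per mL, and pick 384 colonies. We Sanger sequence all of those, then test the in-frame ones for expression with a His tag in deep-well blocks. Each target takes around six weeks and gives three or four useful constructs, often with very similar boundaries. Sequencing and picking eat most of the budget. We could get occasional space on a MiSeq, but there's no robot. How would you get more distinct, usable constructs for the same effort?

I'd sequence the selected libraries as pools on the MiSeq, then use the results to design about 24 constructs per target. That removes most picking and Sanger sequencing, and lets you choose distinct boundaries.

1. Make all eight libraries in parallel, aiming for at least 100,000 transformants each, since only about one insert in 18 has the right orientation and frame at both ends. Clone 300 to 550 bp and 550 to 900 bp fractions separately so short fragments don't dominate.
2. Plate on the backbone antibiotic alone and on kanamycin at roughly 25, 50, 100 and 200 micrograms per mL. Higher doses tend to favor better folded fusions, while lower ones retain weakly expressed domains.
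3. Scrape the plates, miniprep, and amplify the inserts with indexed vector primers for 12 to 15 cycles. Targets can share an index at each dose because mapping separates them.
4. Sequence everything in one run. Paired 150 base reads give both boundaries and frames, and 50,000 to 100,000 pairs per target and dose is a good start. Stagger the primers or add about 20% PhiX for base diversity.
5. Rank in-frame fragments by enrichment over the unselected pool, and group those with ends within about ten residues. Compare the groups with AlphaFold models, favoring ends in linkers. Distrust short disordered fragments and likely internal translation starts, as both can give resistance without a folded domain.
6. PCR three or four boundary variants from each of the best six to eight groups into your His vector. All eight targets fit in two deep-well blocks. Express at 18 degrees, assess small nickel purifications on gels, and Sanger sequence only the winners.

Include a previous target to check that its known good constructs are enriched.

Where AlphaFold shows clear domains, skip the library and design constructs directly. If MiSeq access is slow, outsource the amplicons. If many survivors prove insoluble, add a split GFP colony screen before picking.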